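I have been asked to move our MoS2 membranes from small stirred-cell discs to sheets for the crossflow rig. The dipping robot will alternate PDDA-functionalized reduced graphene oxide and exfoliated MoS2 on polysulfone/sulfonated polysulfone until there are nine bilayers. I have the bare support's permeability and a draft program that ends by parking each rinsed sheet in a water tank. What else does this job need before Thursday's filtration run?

I must give each sheet 10 minutes at 60 °C between its last rinse and the tank. Parking it wet relies on electrostatic attraction, which may let the coating float away. Brief drying probably brings film and support closer together. I won't dry it fully, since dehydration ruins the support's permeability. With my nanosheet polycation, I expect to sacrifice roughly a fifth. The adhesion evidence is only visual, so I'll soak dried and undried offcuts and look for brown film or bare patches before committing whole sheets.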